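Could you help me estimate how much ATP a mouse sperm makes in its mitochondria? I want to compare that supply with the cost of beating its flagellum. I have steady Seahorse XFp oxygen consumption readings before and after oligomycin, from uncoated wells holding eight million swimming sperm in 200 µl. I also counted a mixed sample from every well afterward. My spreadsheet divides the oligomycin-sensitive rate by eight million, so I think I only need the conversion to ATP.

These readings arise when the probe briefly encloses 2 µl of suspension and follows its falling oxygen, which mixing then restores. Your dense load is appropriate because only about 80,000 sperm occupy that chamber. Dividing by eight million would understate ATP supply about 100-fold and could suggest a false energy deficit.

First calculate rate per sperm = oligomycin-sensitive rate / (post-run sperm per µl × 2 µl). Then multiply by roughly five ATP per oxygen molecule. Check that the sperm remain evenly dispersed, because settling would inflate the estimate.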